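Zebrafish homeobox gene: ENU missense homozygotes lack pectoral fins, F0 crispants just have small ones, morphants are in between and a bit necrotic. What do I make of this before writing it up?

Your results most likely reflect different degrees of loss of a gene needed for pectoral fin development. F0 crispants are mosaic and retain wild-type and in-frame alleles, while morpholinos give incomplete, fading knockdown. The necrosis is probably morpholino toxicity, often mediated by p53, so I wouldn't attribute it to the gene.

The quickest check is amplicon sequencing of about ten individually scored crispants, to see whether more disruption means smaller fins. If editing is incomplete, inject three guides together as Cas9 protein complexes at the one-cell stage, targeting the homeobox or just upstream.

Before publishing, I'd cross CRISPR founders to ENU carriers and genotype the offspring. Finless larvae carrying both alleles would confirm the gene, which matters because a linked ENU mutation could be contributing. Then raise a stable null. If it has only small fins, the missense protein may interfere with partners or repress targets, which even a recessive allele can do, or transcript decay may trigger compensation by paralogs. A promoter deletion, which makes no transcript, helps separate these. You can also target the promoter in ENU homozygotes, where the return of small fins would point to a harmful protein.

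If you must write now, lead with the ENU allele and its linkage data, present the crispants as support, and call it a recessive missense allele, since you haven't yet shown it is a null or a simple loss of function. Drop the morphants unless a lower dose reproduces the defect without necrosis. Score fins blind at 3 to 5 days, and add a tbx5a in situ at 24 to 30 hours to help distinguish failed specification from failed outgrowth.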